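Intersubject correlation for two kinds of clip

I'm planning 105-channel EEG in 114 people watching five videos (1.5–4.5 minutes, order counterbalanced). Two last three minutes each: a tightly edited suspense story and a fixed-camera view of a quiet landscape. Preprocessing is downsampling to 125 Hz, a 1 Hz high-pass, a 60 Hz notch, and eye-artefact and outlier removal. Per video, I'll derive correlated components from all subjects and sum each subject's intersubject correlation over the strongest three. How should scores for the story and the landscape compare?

Intersubject correlation measures activity that follows the same time course across viewers. A suspense story supplies shared timing through cuts, motion and narrative events, and it holds attention. A quiet landscape offers few such anchors, so attention and neural activity drift independently.

One concern is that fitting components separately to each video maximises correlation even in noise, which could inflate the landscape score. However, 114 people and 22,500 samples per clip leave little room for overfitting 105 channels, and equal durations give both clips a similar small bias. It is very unlikely to close the gap.

Another is that cuts synchronise eye movements, so residual ocular signals could favour the story. To create the difference, those residuals would have to dominate the leading components after artefact removal. That is unlikely given the strong cortical responses to edited film, and it would show as ocular scalp patterns.

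The story should therefore score clearly higher, both on average and in most individuals, with the first component contributing most. Landscape scores should lie near, or slightly above, chance. Absolute values will be small, roughly a few hundredths to a tenth for the story. The difference will reflect editing and narrative engagement together, so it cannot be assigned to suspense alone.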